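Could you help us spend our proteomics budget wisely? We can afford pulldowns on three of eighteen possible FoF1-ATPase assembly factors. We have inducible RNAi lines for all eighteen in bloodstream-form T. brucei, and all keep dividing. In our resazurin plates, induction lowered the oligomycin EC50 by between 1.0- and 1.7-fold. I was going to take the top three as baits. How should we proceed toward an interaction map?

Ratios like these arise because bloodstream cells carry far more ATPase than they need, and oligomycin sensitivity responds weakly to losing it. Even a strong defect may give only about twofold, so your top three could be noise.

Choose baits after rescreening with carboxyatractyloside. It blocks the ADP/ATP carrier feeding the enzyme, and depleted cells can become tenfold or more sensitive.

1. Test both inhibitors on parental cells and a viable OSCP knockdown, with and without inducer. Support comes from structural subunits only, so assembly factors may respond differently. Budget for millimolar carboxyatractyloside.
2. After roughly four days of induction, run ten threefold dilutions, pairing induced and uninduced cultures on each plate with their own untreated wells.
3. Divide uninduced EC50 by induced EC50, and retain lines outside the spread of parental log ratios.
4. Look for lost monomers and dimers on blue native blots, blot the carrier, and measure ATP-driven safranin O responses after permeabilization.

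Select baits from those confirmations. The largest shift could reflect a carrier or ATP supply defect.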